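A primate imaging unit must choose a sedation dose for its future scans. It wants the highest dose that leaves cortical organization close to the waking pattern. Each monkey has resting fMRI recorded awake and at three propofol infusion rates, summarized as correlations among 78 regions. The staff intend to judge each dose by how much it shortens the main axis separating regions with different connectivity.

Gradient range depends on contrasts between regions' connectivity profiles. Default 10% density reduces each profile to about eight entries. Normalized angle, 1 − arccos(c)/π, then turns cosine similarities of 0.1 and 0.8 into 0.53 and 0.80, shrinking an eightfold contrast to 1.5-fold. A disruptive dose could therefore look harmless.

This mechanism is untested, so check both operations. Prespecify cosine at 10%, verify that graphs are connected, and add normalized angle at 10%, 50% and 90%. Alpha has little influence and stays at 0.5. Report every standardized effect, accepting a dose only if its confidence intervals exclude important contraction throughout.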